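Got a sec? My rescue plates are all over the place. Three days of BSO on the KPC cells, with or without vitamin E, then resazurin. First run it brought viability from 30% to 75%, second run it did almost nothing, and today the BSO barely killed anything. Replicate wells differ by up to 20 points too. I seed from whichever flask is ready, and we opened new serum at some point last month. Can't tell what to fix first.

Fix the seeding first, since density strongly affects BSO killing and uneven plating would also explain your replicate scatter.

1. Use log-phase flasks at similar passage and confluence. Count, remix often, and fill edge wells with PBS. Try 1,000 to 2,000 cells per 96-well, because overgrowth protects cells and saturates resazurin.
2. Stick to one serum lot, as vitamin E and selenium vary. Suspect serum if killing stays weak in sparse wells.
3. Make fresh BSO and tocopherol, and match solvent across wells.

Next, run a BSO dose response at three densities, with and without vitamin E, in both sera if possible. Include ferrostatin-1 at 1 µM, since rescue by that alone points to your vitamin E. If nothing dies, confirm glutathione depletion at 24 hours.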